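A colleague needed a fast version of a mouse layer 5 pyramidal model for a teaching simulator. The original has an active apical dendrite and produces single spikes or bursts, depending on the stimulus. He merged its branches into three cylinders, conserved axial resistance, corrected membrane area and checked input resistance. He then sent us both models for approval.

Input resistance cannot show that the firing modes survived. Merging pulls the dendritic spike generator toward the soma, which can abolish bursting in neocortical pyramidal models, whereas a Purkinje model can lose tonic firing. Neither extra membrane load nor more calcium conductance reliably substitutes for distance.

He should first replay every reference stimulus. If a mode is missing, he should insert one long, thin cylinder, with the dendrites' active and passive properties, between the soma and his chain. He should then recompute C as full dendritic area divided by reduced dendritic area, including the insert. This factor multiplies the unscaled dendritic capacitance, calcium shell depth, and densities of channels, pumps and exchangers.

Most importantly, he should sweep the insert's length both up and down at his own axial resistivity, recalculating C each time, because overly long dendrites also lose bursts. Approval requires matching somatic and dendritic voltages in every mode. Support for this repair is qualitative and comes from a Purkinje model, so his own comparison must decide.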